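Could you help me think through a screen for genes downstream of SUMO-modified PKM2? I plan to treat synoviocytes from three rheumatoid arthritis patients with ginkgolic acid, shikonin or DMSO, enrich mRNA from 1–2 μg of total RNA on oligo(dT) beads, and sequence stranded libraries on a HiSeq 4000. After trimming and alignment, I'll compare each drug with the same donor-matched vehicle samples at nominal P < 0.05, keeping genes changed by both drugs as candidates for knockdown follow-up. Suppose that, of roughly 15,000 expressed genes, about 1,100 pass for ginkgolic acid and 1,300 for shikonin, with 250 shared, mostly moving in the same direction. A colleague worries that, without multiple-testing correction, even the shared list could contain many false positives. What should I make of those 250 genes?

I first want to know how much overlap chance would give. At P < 0.05, about 750 of 15,000 genes would pass for each drug even if neither did anything. Independent comparisons would share about 38, or about 95 given your actual list sizes, which makes 250 look encouraging.

But these comparisons subtract the same vehicle samples. If a gene happens to read low in those three samples, it appears raised by both drugs. Donor matching cancels donor baselines, but the noise from each vehicle culture and library enters both contrasts with the same sign. With similar variance in all conditions, the errors correlate at about 0.5.

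At that correlation, I estimate roughly 100–140 shared genes with no drug effects at all, nearly all moving in the same direction. Your lists are longer than 750, suggesting some real effects or imperfectly calibrated tests, and a rough calculation using their sizes puts the overlap from correlated errors as high as 200–270. Neither the count nor the agreement in direction is therefore good evidence of a common pathway.

I also wonder what the real shared responses would mean. Ginkgolic acid inhibits SUMOylation broadly and has other targets, while shikonin causes redox stress as well as inhibiting PKM2. Both could change stress and growth genes without involving SUMO-modified PKM2.

I think your colleague is right: around half of the 250, and possibly most, could be false positives, although these counts cannot tell me which. Before knockdowns, I would give each drug its own independently cultured vehicle samples, keep donor in the model, and apply FDR correction to the larger of each gene's two P values. Retesting the strongest candidates by qPCR in fresh cultures with separate vehicles is a cheaper start. I would then test survivors by PKM2 depletion and rescue with wild-type versus SUMO-site mutant PKM2.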